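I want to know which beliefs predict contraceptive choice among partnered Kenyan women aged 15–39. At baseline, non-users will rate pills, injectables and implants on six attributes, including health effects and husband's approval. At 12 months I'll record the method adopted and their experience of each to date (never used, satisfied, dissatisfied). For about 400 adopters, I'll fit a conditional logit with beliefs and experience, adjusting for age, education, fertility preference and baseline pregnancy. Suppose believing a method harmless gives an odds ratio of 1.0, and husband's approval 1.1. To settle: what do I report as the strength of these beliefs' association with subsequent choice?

Experience "to date" is recorded at 12 months, so it includes the method just adopted. Every chosen method will be rated satisfied or dissatisfied, and "never used" will perfectly predict non-choice. The outcome is therefore built into a predictor. Experience coefficients will run towards infinity, and beliefs will be estimated only from women who have tried multiple methods. Odds ratios of 1.0 and 1.1 could easily conceal substantial associations, so I should not report them as the answer.

I'll record experience at baseline and refit, interacting the woman-level covariates with method. Failing that, I'll omit experience and acknowledge confounding by prior use. I'll report the refitted odds ratios with confidence intervals.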